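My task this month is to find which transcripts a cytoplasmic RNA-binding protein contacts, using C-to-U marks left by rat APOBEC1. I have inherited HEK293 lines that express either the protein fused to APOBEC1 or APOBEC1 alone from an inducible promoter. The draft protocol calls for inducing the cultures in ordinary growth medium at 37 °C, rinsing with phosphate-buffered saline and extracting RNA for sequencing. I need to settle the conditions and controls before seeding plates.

The medium and saline made me pause. Purified rat APOBEC1-nanobody fusion can show no editing by Sanger sequencing at 75 mM NaCl, so reactions in tubes or fixed samples are best started at about 20 mM NaCl and 37 °C. Labs disagree on how general that is, and if I ever use purified protein I will check it with a salt series.

Here, however, the cells make the fusion themselves, and editing happens while they are alive. APOBEC1 fusions do edit in that setting, and the purified enzyme's limits do not transfer to it. Low-salt medium would only cause osmotic stress. The saline rinse comes after the marks have been made, so I will follow the draft.

First, I will seed three replicate cultures of each line in normal medium, along with uninduced controls.

Second, I will induce both lines for the same period at 37 °C and check expression by western blot. Their levels should be comparable, because more deaminase generally means more background.

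Third, I will rinse, lyse, extract RNA and treat it with DNase.

Fourth, I will amplify cDNA from a known target and Sanger sequence it as a quick check that editing works in these lines. The edited fraction is T/(C+T) on the sense strand. Values below roughly 5–10% will be lost in noise, so a faint result would call for deeper sequencing.

Fifth, I will prepare stranded libraries, align the reads and call C-to-T changes in the transcript's orientation. I will remove known genomic variants and sites edited just as much without induction.

Finally, I will keep clusters that appear in all three replicates and exceed the APOBEC1-only background. If these are enriched for the protein's known motif or binding sites, I will report them as candidate contacts. Nothing about the medium needs changing.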